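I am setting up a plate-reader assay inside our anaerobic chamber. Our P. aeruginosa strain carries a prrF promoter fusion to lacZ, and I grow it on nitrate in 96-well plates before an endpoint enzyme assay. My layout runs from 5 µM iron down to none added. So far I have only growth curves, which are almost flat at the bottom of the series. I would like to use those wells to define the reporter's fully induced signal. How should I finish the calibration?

Use calprotectin in iron-replete medium as your induced standard. Nitrate-respiring cells denied iron scarcely grow and scarcely induce PrrF, so your proposed maximum could be close to baseline. They may be too short of iron to respond, though that explanation is unproven. Calprotectin binds Fe(II) yet allows growth and strong induction. Extending your dilution series or pre-starving the cells is unlikely to help.

1. Make defined medium with 10 mM nitrate, 5 µM Fe(II), 6 µM zinc, 0.3 µM manganese, and 0.1 µM each of copper and nickel. Add 1 mM calcium so the protein binds metals tightly.
2. Exchange calprotectin into 20 mM Tris, 100 mM NaCl, pH 8.0. Divide its A280, for a 1 cm path, by 18,450 to obtain heterodimer molarity.
3. Let plates and solutions lose their oxygen in the chamber. Inoculate at OD600 0.05 from a metal-replete preculture.
4. Pilot 0, 10, and 20 µM protein, keeping buffer volumes equal. Sample after about 8 hours at 37°C.
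5. Measure native PrrF, feoB, and phuR in parallel wells, and plate for viable counts at the start and end. Choose the lowest dose that induces PrrF while counts increase. Other labs have had mixed results, so this check matters.
6. Verify anaerobiosis by elevated nirS or hemN relative to an aerated culture.
7. Compare density-normalized LacZ activity at your chosen dose with the buffer wells. Treat this as an induced reference, since it may not be the maximum.

Do not validate the wells by pyoverdine, pvdA, antR, or total cellular iron, all of which can mislead here. Calprotectin also captures zinc, manganese, and nickel, so follow znuA and mntH2 before assigning every effect to iron.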